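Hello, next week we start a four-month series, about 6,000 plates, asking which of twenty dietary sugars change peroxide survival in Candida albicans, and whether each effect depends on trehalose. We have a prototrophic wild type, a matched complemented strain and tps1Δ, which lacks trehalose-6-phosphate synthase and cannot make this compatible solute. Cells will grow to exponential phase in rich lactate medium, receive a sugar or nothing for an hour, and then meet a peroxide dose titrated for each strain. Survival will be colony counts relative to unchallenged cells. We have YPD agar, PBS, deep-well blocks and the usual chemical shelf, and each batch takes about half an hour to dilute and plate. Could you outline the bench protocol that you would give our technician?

Let's start with what a colony count assumes, which is that a cell alive after peroxide stays alive through dilution and plating. That is usually fair for wild type, but is it for tps1Δ?

Continued killing by peroxide seems manageable, since an immediate hundredfold dilution leaves little behind. Osmotic shock is conceivable without a compatible solute, but PBS is not far from the medium in osmolarity. I am less comfortable about injured cells with no trehalose waiting in it for half an hour.

Then there is the agar. Tps1 also restrains the entry of glucose into glycolysis, and YPD would hit lactate-grown cells with abundant glucose. I know that the Candida mutant tolerates glucose at 30°C far better than its Saccharomyces counterpart, so unchallenged cells may plate normally. Peroxide, however, disables glyceraldehyde-3-phosphate dehydrogenase, which could worsen the imbalance between upper and lower glycolysis. The preceding sugar could also change readiness for glucose. Death on the plate would then depend on strain, sugar and peroxide together, mimicking your result, and neither normalisation nor complementation would expose it. This is only a risk, but a cheap one to remove.

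So I would have the technician pour rich lactate agar. Before the series, run all three strains with and without glucose pretreatment and peroxide, plating immediately and after thirty minutes in PBS or PBS with 1 M sorbitol. Keep PBS if counts hold steady, use sorbitol if it prevents a loss, and plate in smaller sets if neither holds. Titrate the doses under those final conditions, aiming for roughly 20% survival.

For each batch, grow cells to a fixed exponential density at 30°C, dispense into blocks, and add sugar or water for an hour. Split each well into fresh peroxide or water for another hour, staggering starts to match plating order. Dilute a hundredfold immediately, continue in tenfold steps, and spread two dilutions. Count when colony numbers stop rising, divide by the matching unchallenged sample, and repeat on three independent days.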